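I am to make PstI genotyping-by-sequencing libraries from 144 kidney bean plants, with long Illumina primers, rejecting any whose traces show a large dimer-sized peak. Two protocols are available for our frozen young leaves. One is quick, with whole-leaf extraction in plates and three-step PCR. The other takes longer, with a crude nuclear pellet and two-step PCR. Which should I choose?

Either way, I would be diagnosing failures by length. A length can belong to several molecules, and I'd think only of the usual one. I remember that a true knockout can still give a normal RT-PCR band, because a transcribed copy elsewhere in the genome carries both primer sites.

What extra templates would I have? Whole-leaf extraction keeps the organelle genomes. In common bean, a dominant peak near 90 bp probably comes from mitochondrial DNA, apparently through partial annealing of these primers. I would reject those libraries for dimer, then remake them from the same troublesome DNA.

I'll take the slower protocol. Its buffer needs 0.5% Triton X-100 to break open the organelles, so that their DNA stays in the supernatant after 10 minutes at 200 g. I'll extract the pellet and use about 24 cycles of 95°C and 72°C, 20 seconds apiece. Since their separate benefits aren't known, I'll keep both measures, and read the traces before size selection.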